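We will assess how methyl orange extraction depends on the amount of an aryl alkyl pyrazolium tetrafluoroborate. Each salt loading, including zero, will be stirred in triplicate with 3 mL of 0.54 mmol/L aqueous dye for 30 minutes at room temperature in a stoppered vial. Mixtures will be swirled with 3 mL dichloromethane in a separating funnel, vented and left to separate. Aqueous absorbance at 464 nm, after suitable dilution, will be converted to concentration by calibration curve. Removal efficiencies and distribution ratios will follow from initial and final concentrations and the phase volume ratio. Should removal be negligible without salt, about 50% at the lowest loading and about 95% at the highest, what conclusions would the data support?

The straightforward reading would be that the pyrazolium salt drives extraction and that more salt removes more dye. With equal phase volumes, the distribution ratio is (initial concentration − final concentration)/final concentration, giving about 1 at 50% removal and about 19 at 95%.

These calculations assume that each phase stays near 3 mL, although the solvents are slightly soluble in each other. Water takes up roughly 1–1.5% dichloromethane by volume, or about 0.04 mL here, and dichloromethane takes up considerably less water. This would shift distribution ratios by a few percent at most and removal by around a percentage point or less. The effect is also shared by every loading, including the zero-salt control, so it cannot explain the trend.

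The straightforward reading therefore holds. Dichloromethane alone extracts negligible dye, while the salt enables removal that rises from about 50% to 95%, a roughly twentyfold increase in distribution ratio across the loadings tested. This is consistent with extraction of a pyrazolium–dye ion pair.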